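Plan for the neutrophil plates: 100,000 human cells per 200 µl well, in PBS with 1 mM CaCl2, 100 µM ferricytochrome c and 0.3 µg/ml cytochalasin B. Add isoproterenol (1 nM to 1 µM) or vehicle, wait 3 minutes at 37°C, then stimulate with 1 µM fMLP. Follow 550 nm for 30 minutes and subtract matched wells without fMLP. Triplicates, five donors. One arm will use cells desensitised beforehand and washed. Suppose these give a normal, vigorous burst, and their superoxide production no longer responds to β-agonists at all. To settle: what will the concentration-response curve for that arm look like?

The signal begins as superoxide released by NADPH oxidase, with cytochalasin B favouring release into the medium. A vigorous burst from 100,000 cells gives roughly 1 to 3 nmol, and in the desensitised arm that amount is the same at every agonist concentration. Any slope would therefore have to arise between release and readout.

Once outside, superoxide can reduce cytochrome c, dismutate or react with isoproterenol. Catechols do react with superoxide, so scavenging could imitate residual inhibition. However, cytochrome c at 100 µM, with a rate constant of roughly 10⁵ to 10⁶ per molar per second, captures it at about 10 to 100 per second. Isoproterenol at 1 µM, at roughly 10⁴ to 10⁵ per molar per second, manages only 0.01 to 0.1 per second. It would divert about 1% at most, and would need to reach tens of micromolar or more to compete noticeably. The well also holds only 0.2 nmol of drug at the top dose, against 20 nmol of cytochrome c, which remains in ample excess throughout.

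Electrons could also arrive by another route, because isoproterenol can reduce cytochrome c directly as it oxidises. This contribution is limited by the small amount of drug, and matched wells containing agonist without fMLP largely subtract it.

Finally, some reduced cytochrome c may be reoxidised by peroxide and released myeloperoxidase late in the read. That can lower the plateau, but the same burst and essentially the same loss should occur in vehicle and drug wells, so it largely cancels on normalisation.

The curve for the desensitised arm should be essentially flat, at about 100% of its own vehicle response from 1 nM to 1 µM, within ordinary well-to-well scatter. Scavenging will not produce an appreciable dip at the top dose, and there will be no meaningful IC50 to fit.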